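Depleting host RNA before sequencing avian reovirus

In avian reovirus field isolates harvested from lysed chicken cells, size-exclusion resin plus reovirus-targeted single-primer amplification (R-SPA) can leave only a few percent of reads viral. Pools planned for mostly viral libraries then fall short of coverage. A culture-adapted control can hide this by yielding far more, although the evidence is limited to one vaccine strain, S1133.

Host nucleic acid survives the resin and crowds out viral reads despite amplification. It is probably too large to be trapped, though resin overloading is also possible. In general, such resins cannot remove material too large to enter their beads, and a control strain need not predict yield from field samples.

Add host rRNA depletion before reverse transcription. Clarify 350 µL of lysate, treat it with two 45-minute rounds of 100 µL of 50% Capto Core 700 slurry, then extract RNA. Mix 12 µL of RNA, 1 µL of 10 µM DNA probes against chicken ribosomal and mitochondrial RNA, and 2 µL of hybridization buffer. Heat at 95 °C for 2 minutes, cool at 0.1 °C per second to 22 °C, and hold for 5 minutes. Digest 5 µL with 2 µL of RNase H in a 10 µL reaction, then with 2.5 µL of DNase I in 40 µL, each for 30 minutes at 37 °C. Clean up with 2.2X beads before reverse transcription and R-SPA.

In sonicated LMH cell lysates, this usually makes more than half the reads viral and gives complete genomes more consistently. Depletion adds about USD 2 per sample and roughly two hours. Some gain may come from the DNase or cleanup rather than rRNA removal, so keep every step.

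Isolates that have not been plaque-purified can still yield poorly or assemble incompletely. Size pools from a pilot of your own isolates, trying 200× mean depth first to aim for 30× on every segment. Depth does not guarantee completeness, so remove host reads, assemble de novo, and confirm that all ten segments are present and total about 23.5 kb.

Viral load and host background may change these yields, so they shouldn't be assumed for other cells, tissues or viruses. Depletion also helps without resin, though less, but a benefit after sucrose-gradient purification isn't established. For similar lysates, include host-matched depletion by default, since it costs much less than a failed run.

Skipping depletion is reasonable for Sanger sequencing of a clean, specific amplicon, and a vaccine strain remains a suitable control for whether reagents work. For genome sequencing of resin-treated field isolates, deplete unless a pilot of the same stock and preparation already covers every segment at your planned pooling.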